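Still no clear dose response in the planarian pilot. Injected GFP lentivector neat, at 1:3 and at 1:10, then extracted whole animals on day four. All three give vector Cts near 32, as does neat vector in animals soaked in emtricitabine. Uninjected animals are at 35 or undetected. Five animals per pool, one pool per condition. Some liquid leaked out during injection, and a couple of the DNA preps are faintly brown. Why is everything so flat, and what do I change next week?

My best bet is that Ct 32 is background, with little or no transduction. A tenfold dilution should cost about 3.3 cycles, and emtricitabine hasn't lowered the signal either, though soaking may not deliver an active dose. I'd make these changes, in order:

1. Identify the background. Residual plasmid is the likeliest source, although it should also track dose if delivery is consistent. Test your existing DNA for plasmid backbone, treat the vector with Benzonase at about 50 U/ml for 30 minutes at 37°C with magnesium, and wash the animals well. Include an extraction blank, since handling contamination can give a flat signal.

2. Make delivery consistent, because leakage could erase the dose differences. Immobilise week-starved animals on a cold plate, give two or three pulses of about 30 nl, and pause before withdrawing. Add fluorescent dextran and keep only animals that retain it in the tissue rather than the gut.

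3. Clean up the DNA. The brown is probably pigment, which inhibits PCR and could mask a stronger sample. A 1:5 dilution should delay a planarian reference gene by about 2.3 cycles. If the shift is smaller, use an inhibitor-removal column. Removing mucus with 5% N-acetylcysteine for five minutes before lysis also helps. Load equal DNA and normalise to the reference.

4. Trade the dilutions for replication. Run three pools each of neat vector, vector plus inhibitor from the day before, heat-inactivated vector and buffer. Harvest just after injection and on days two and four. Nevirapine is a useful alternative inhibitor because it needs no phosphorylation.

Do the backbone and dilution checks this week. In the repeat, look for a rise over time zero that the inhibitor prevents. If there's none, and the vector titres well on 293T cells, entry or reverse transcription may simply be poor in planarians at their culture temperature. Test concentrated vector on dissociated cells before doing more injections.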